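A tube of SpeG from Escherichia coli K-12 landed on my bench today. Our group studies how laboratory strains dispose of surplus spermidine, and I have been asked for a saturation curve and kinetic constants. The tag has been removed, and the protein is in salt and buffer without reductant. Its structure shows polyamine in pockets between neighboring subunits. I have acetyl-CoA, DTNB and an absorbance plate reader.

Those pockets decide how I handle the protein. In staphylococcal SpeG, polyamine binding there appears to prime the enzyme, and starting with polyamine-free protein can make efficiency look about a thousand times too low while exaggerating cooperativity. I will therefore put spermidine in every dilution, pre-incubate at each test concentration, and add acetyl-CoA last.

1. My buffer will be 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. I will omit albumin because it can be acetylated.
2. I will bring the enzyme to 100 µg/mL in buffer with 4 mM spermidine and freeze aliquots at −80°C.
3. My 40× stock will hold 100 nM monomer and 0.4 mM spermidine, giving 2.5 nM enzyme as a first try.
4. I will dilute that twentyfold into spermidine at double each final level, up to 1.5 mM final. The stock contributes another 10 µM to each reaction, which I must count.
5. I will let 50 µL stand in each well. No required time is established, so I will try longer waits until the rate holds steady.
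6. I will start with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0 and allow at most five minutes at 22°C. If consumption much exceeds 10%, especially in the lowest wells, I will reduce time or enzyme.
7. I will quench with 100 µL of 6 M guanidine-HCl and develop with 100 µL of 0.4 mM DTNB plus 1 mM EDTA, both in 100 mM Tris pH 8.0. I will read at 412 nm against matched enzyme-free blanks and thiol standards.

Then I will fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with S as spermidine concentration and K as its half-saturating value, and compare with n = 1. Spermidine can remain cooperative even after priming.

Evidence across homologs is thin, so I will also run unprimed enzyme with everything else matched, and report both results with their order of addition.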